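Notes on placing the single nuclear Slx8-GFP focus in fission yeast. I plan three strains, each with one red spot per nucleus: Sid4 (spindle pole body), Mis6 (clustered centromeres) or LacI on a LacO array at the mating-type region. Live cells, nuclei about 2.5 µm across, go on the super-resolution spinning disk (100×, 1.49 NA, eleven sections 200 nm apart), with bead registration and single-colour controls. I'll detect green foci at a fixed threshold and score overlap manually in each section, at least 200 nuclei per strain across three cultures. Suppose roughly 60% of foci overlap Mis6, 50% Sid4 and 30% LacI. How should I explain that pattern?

The pattern would mean that the Slx8 focus usually sits at the centromere cluster beside the spindle pole body, with the mating-type region also close by in a minority of cells.

The percentages add up to 140%, which is reasonable because the three landmarks are neighbours. In interphase fission yeast, the centromeres are tethered to the nuclear envelope just beneath the spindle pole body, so one green focus will often overlap both Mis6 and Sid4. The mating-type region is on chromosome II and often lies near that cluster too. Each strain therefore gives a view of partly the same population of foci.

In such a small nucleus, could this much overlap arise by chance? A sphere 2.5 µm across holds about 8 µm³. If spots count as overlapping when their centres are within roughly 300 nm laterally and 500 nm axially, the target around one red spot is about 0.2 µm³, or 2–3% of the nucleus. Excluding the nucleolus or confining both spots to the periphery still gives only a few percent. With one spot of each colour, scored section by section, chance falls far short of even the 30% value.

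With 200 nuclei per strain, each percentage has a 95% sampling margin of roughly seven points, before variation between cultures. The lower LacI overlap is clear, while the gap between Mis6 and Sid4 is too marginal to say which the focus prefers. Overlap at this scale reports proximity, so the LacI figure could reflect either recruitment to mating-type heterochromatin or that locus lying beside the centromeres.

I would report the three frequencies with their per-culture values and describe Slx8 as concentrating mainly in the centromere and spindle pole body region, with less frequent association with the mating-type locus.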